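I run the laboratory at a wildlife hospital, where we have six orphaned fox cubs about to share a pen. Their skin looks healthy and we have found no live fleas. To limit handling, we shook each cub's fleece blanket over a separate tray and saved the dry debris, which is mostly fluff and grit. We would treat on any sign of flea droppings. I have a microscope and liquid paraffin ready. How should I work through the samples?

Fleas pass dried blood that falls from the coat into bedding, so a light infestation may leave only a couple of specks. These are easily lost among grit on a slide, but spread visibly when wetted. Halve each sample dry, excluding scabs. Give half three drops of water on white blotting paper, wait ten minutes for drying, tap it and seek reddish halos. Search the rest in paraffin for dark red commas or granules. Either finding counts, although wound blood also stains. Support comes from dog brushings, so compare both readings on your bedding.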